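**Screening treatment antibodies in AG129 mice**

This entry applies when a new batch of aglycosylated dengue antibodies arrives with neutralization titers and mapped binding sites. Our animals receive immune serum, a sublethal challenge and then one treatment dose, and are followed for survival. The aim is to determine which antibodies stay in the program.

Include human enhancing serum before rejecting any antibody.

1. Use convalescent sera from primary infections with a different serotype, ideally from multiple donors. Mouse serum presents different competing antibodies and can make useful treatments look ineffective.
2. Measure each candidate's suppression of each serum's peak enhancement on K562 cells, because neutralization and avidity compare poorly across epitopes.
3. Test those same sera in mice at piloted doses, and eliminate on survival, because culture predictions remain provisional.
4. Check agreement between donors, because the evidence behind this practice is limited.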